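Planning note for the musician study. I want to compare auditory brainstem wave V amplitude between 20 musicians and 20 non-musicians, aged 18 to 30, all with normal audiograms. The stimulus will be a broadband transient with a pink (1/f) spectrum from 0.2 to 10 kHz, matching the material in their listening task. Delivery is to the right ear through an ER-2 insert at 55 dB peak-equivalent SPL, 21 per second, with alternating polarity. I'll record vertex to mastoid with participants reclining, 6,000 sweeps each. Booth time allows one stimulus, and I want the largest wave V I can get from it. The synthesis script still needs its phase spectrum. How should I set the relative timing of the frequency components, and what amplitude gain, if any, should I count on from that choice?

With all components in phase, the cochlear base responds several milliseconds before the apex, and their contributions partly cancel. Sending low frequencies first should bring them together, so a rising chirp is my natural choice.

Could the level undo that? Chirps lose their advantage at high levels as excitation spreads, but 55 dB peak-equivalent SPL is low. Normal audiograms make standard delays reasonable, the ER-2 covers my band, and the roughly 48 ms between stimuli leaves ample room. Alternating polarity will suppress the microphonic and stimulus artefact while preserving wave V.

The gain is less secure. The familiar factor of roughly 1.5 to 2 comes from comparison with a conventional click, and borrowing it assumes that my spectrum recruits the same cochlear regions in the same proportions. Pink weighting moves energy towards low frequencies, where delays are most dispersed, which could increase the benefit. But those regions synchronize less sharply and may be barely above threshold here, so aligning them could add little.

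I can test how much that matters by supposing that everything below 1 kHz contributes nothing. Standard cochlear delays are about 4.5 ms at 1 kHz and 1.7 ms at 10 kHz, so the remaining contributions are still spread over nearly 3 ms. That is longer than the wave V peak itself, which leaves plenty to gain by aligning them. The extra low-frequency energy could work against me if it were intense enough to excite the base ahead of the high frequencies. But I am only some 20 dB above click threshold, where excitation stays close to each frequency's own place.

Calibration also favours the chirp. Spreading the transient in time lowers its peak, so at the same peak-equivalent level it carries more energy than the aligned version.

I'll therefore keep the pink magnitudes and use a standard rising chirp. I'll set the group delay to a constant minus 4.54 × f^(−0.436) ms, with f in kHz, so that 0.2 kHz leads 10 kHz by about 7.5 ms, and calibrate the finished waveform to 55 dB peak-equivalent SPL. I'll plan on about 1.5 times the wave V amplitude of the aligned transient, the lower end of the usual range. I'm confident of a substantial gain, although the exact factor will vary between listeners.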